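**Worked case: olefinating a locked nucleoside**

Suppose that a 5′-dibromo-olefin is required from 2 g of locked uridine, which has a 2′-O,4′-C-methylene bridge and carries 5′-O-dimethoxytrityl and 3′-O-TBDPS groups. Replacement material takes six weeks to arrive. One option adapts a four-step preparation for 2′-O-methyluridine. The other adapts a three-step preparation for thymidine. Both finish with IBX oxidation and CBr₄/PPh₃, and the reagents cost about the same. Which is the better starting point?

When two precedents differ in length, the extra step may be guarding against something that depends on molecular shape. A short-lived, reactive group can be lost to a neighbour if the framework holds them close. The more useful precedent is then the one with the more similar conformation.

The bridge fixes this sugar in the C3′-endo form that 2′-O-methyluridine also favours. Under the thymidine procedure, 2′-O-methyluridine yields little except a polar product that cannot be driven onward, possibly because that pucker allows uracil to react with the aldehyde. The locked compound is therefore suspect, and the shortcut could waste the whole supply. Since the mechanism is unconfirmed, this remains a prediction to be checked.

Begin with the longer route. Its additional step is N3 benzoylation, which gives the methoxy compound about 50–55% over oxidation and olefination. Treat 150 mg of the tritylated material with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours. Detritylate, confirm that the imide NH is absent, and complete the sequence. A successful pilot should show a vinyl signal and a 1:2:1 dibromide mass pattern. Commit the remainder only after measuring that pilot's yield.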